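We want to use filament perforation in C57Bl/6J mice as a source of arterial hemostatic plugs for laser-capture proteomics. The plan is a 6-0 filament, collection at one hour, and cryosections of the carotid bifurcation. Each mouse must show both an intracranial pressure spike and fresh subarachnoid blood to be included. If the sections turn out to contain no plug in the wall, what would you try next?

Best answer. The obvious concern is that the artery was never pierced, but your pressure and blood criteria take care of that.

Those criteria establish that there is a wound without telling you its position, and your dissection takes the position from a diagram. Wherever an unsteered, stiff object has to negotiate a curved, delicate conduit, the first tight turn is a candidate for where it breaks out. Tissue taken downstream can then be undamaged even though the procedure worked.

For you, that turn comes just after the internal carotid passes into the skull. The plug may be sitting there while you capture blood that merely settled around the bifurcation. You could conclude that plugs are too fragile to recover, or analyse the wrong clot.

In C57Bl/6 mice the proximal intracranial carotid appears to be the usual puncture site, probably because the filament can't follow the bend. I would next take a few freshly euthanized mice, push the filament about 2 mm past resistance, and leave it in as a pointer while exposing the skull base. Use your own stock and filament, since both probably influence the site.

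Individuals differ too, so in the real experiment freeze the entire intracranial artery, from a cut flush with the carotid canal to the first parts of the middle and anterior cerebral arteries. Begin sectioning at the proximal end, and capture only material that occupies a definite breach with sound wall on either side.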